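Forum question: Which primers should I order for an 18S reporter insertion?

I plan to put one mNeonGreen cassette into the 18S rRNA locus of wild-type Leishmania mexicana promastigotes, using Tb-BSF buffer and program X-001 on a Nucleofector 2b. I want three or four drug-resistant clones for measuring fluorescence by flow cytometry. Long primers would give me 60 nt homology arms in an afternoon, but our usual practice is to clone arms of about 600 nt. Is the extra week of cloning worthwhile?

Best answer: Yes, clone the 600 nt arms.

Long arms become wasted effort when a nuclease opens the locus for you. In L. mexicana expressing Cas12a, with a good crRNA directed at 18S, 60 nt arms integrate as well as 600 nt arms in Tb-BSF. People building large libraries in such a line should put their effort into the Lonza Basic Parasite kit protocol, which yields around 20 times as many transfectants per cell.

Your cells are wild type, so nothing will make that cut. Without it, 60 nt arms fail in Tb-BSF, whereas 600 nt arms give integrants. Adding a crRNA template would do nothing, because there is no Cas12a to use it. You also need only a handful of clones carrying one construct, which Tb-BSF can supply.

Flank the cassette with about 600 nt of 18S homology on each side, linearize the donor and electroporate in Tb-BSF as you normally would. Select, clone by dilution and confirm the junctions by PCR. Order the primers for the long arms.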